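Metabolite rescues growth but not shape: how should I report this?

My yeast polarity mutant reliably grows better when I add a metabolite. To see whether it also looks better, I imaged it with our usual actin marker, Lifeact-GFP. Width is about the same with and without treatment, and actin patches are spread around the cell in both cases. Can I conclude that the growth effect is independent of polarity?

Best answer:

Not from those images alone. Your marker affects actin turnover and can partially fix a mutant's shape. Your control may therefore already be improved, which pushes the apparent treatment effect towards zero. Spread-out patches don't exclude this, because outlines can recover without them.

Here is what I would do.

1. Get out the marker-free mutant. Verify that the metabolite helps it grow under your imaging conditions, as days on agar and a night in liquid can give different answers. Use calcofluor and keep separate scores for septal width, septum curvature, septum count and stain intensity.

2. Run the full comparison of genotype (wild type, mutant), marker (present, absent) and metabolite (present, absent). This is the step you cannot skip or replace with growth data. An untreated mutant that looks healthier with Lifeact is being suppressed by it.

3. For every biological replicate, compute (untreated − treated width without marker) − (untreated − treated width with marker). Report the average with a confidence interval. Positive values indicate hidden rescue. If the marker changes baseline or response, drop it and view actin with phalloidin.

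4. Remove an enzyme that degrades your metabolite and test growth on serial twofold dilutions. Expect to need a higher dose if its fragments are doing the work. Improved rescue suggests the intact compound, and an identical curve leaves the matter open because other routes may compensate.

5. Image again in that background at an effective dose, since a response may emerge only when breakdown is impaired. Include the double mutant untreated, because the deletion could improve shape unaided.

6. Cross-check by adding the breakdown products and by separately deleting the importer. Intracellular action of the intact compound predicts little benefit from the former and loss of rescue in the latter.

Bear in mind that the imaging evidence is from one fission yeast mutant given glutathione, and it did not show restored patches. If your marker-free cells are clearly abnormal, grow better and still don't change shape, report exactly that.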